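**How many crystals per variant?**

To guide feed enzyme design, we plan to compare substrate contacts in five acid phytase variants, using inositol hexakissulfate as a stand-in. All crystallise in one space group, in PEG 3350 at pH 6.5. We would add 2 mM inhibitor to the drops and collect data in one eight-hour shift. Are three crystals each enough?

**Best answer**

Every replicate inherits one setting chosen for another purpose. If an interaction works best elsewhere, repetition only underrates it consistently. The protease caspase-8, for example, cuts gasdermin E poorly in standard buffer and, for unknown reasons, much better in mild acid.

Your default is the growth pH, and it could yield fifteen empty sites with no contacts to compare. This inhibitor can be about a hundredfold weaker at pH 5.5 than at 3.0.

Before fixing numbers, measure each variant's IC50 from pH 6.5 to 3.0, and soak at the most inhibitory pH the crystals tolerate. Start with 0.6 M glycine pH 3.0, 20% each of PEG and glycerol, and 9 mM inhibitor for 10–25 minutes. Maintain buffer and inhibitor during cryoprotection. Three crystals each is then a reasonable start.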